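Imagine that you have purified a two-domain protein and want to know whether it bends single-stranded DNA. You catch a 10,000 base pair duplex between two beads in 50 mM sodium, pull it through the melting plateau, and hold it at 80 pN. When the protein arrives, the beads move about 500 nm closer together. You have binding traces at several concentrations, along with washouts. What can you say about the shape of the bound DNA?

You can say very little yet, because melting usually leaves the complementary strand attached, peeled and slack. If the protein couples it to the taut strand, each carries 40 pN. Like two springs side by side, they stretch less, although neither has been compacted.

Start by calculating that effect. Fit bare ssDNA in your buffer to the extensible freely jointed chain:

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

Typically, contour length L is 0.565 nm/nt, persistence length p is 0.72 nm, and stretch modulus S is 800 pN, with kT equal to 4.11 pN·nm.

Now compare. Subtracting x(40) from x(80) gives about 0.60 minus 0.55, or 0.05 nm/nt. Over 10,000 nucleotides, that is your entire signal. Coupling becomes the leading explanation, and even a smaller drop could mean partial coupling. Neither should be converted into length absorbed per protein.

The third step matters most, because the match is indirect evidence and some proteins never bridge strands. Make a true single strand. Attach both beads to one strand and digest the other, or overstretch a construct nicked twice on one strand so that the intervening piece leaves. Check its bare curve, and repeat with identical force and buffer. If most shortening disappears, it depended on the complement.

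Fourth, make sure the protein still binds. Washout gives koff, and the observed binding rate at concentration c gives kon = (kobs − koff)/c. Occupancy is c/(c + koff/kon). If binding is irreversible, try an oligomerization-deficient mutant, which also tests whether coupling needs oligomers. Similar rates on both substrates do not validate the amplitudes.

Finally, study the single strand at several forces, since tension suppresses compaction. Equilibrate at high force and fit a rapid release to separate L from p. Below about 10 pN, remember that disrupting secondary structure lengthens the tether. These are the measurements that can tell you about bending.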